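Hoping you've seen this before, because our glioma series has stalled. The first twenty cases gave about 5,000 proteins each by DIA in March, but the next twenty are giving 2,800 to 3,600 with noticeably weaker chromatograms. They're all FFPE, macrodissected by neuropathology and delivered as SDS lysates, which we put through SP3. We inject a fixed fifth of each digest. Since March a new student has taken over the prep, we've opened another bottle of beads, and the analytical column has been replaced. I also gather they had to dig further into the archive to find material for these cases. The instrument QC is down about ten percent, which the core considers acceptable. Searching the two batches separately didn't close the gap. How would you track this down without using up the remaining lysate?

My best bet is that you're injecting less peptide, since a fixed fifth passes any drop in yield straight to the instrument. I'd suspect these causes, in order:

- Older or smaller specimens yielded less protein. Ask neuropathology about block age, area, necrosis and whether any came from stained slides. Residual crosslinking may respond to 60 minutes at 95 °C in SDS with 300 mM Tris, pH 8.
- SP3 recovery has fallen. Watch the student's prep, checking bead resuspension, at least 50% ethanol at binding and bead loss during washes.
- The new column needs attention, though your QC argues against this. Check peak widths and fittings.

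First, measure leftover digests from both batches with a fluorometric peptide assay. Then inject three from each at equal mass, say 300 ng. Neither step uses lysate.

If the gap closes, reinject the series at matched loads. If the March digests now look poor too, investigate the column and their storage. If new yields are low, have the student and an experienced colleague process spare control lysate with new and proven beads. Good recovery throughout points to the tissue, so trial reheating on small aliquots from two cases. If any came from H&E slides, also try an aliquot with reduction and alkylation after the SP3 washes, since doing them in H&E lysate can cut peptide yield, probably because of eosin.

If older cases remain shallow, request more sections and include block age and batch in your analysis.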